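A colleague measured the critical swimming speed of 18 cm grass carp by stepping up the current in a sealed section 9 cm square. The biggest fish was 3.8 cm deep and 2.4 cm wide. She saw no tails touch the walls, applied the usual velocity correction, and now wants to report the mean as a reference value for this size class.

That mean could be a fifth to a quarter too low. Body area, π × depth × width / 4, is 7.2 cm², about 9% of the section. Even below the customary 10%, confinement can restrict the stroke without any wall contact, and correction recovers only around a fifth of the loss.

She should retest in a section whose side is √(body area / target blockage). A reference value calls for about 2%, meaning 19 cm. Staying under 5% takes 12 cm, but that ceiling is an untested precaution and needs checking against matched fish at 2%.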